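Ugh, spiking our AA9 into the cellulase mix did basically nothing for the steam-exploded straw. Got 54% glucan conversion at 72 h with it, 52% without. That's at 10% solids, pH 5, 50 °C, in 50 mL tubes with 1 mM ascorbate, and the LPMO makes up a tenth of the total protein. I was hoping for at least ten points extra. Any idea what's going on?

My first bet is that your cellulase mix already contains enough LPMO, particularly if it's Cellic CTec2 or CTec3. Two points may well be noise, and if the AA9 replaced a tenth of the cellulase, that loss could hide a gain. Try adding it on top of an LPMO-poor background, such as Celluclast plus beta-glucosidase.

Next comes oxygen and peroxide supply. Straw and ascorbate consume the oxygen in capped tubes, and 10% solids mixes poorly. Use about 5 g of slurry per tube, tumble it and air it daily. Try omitting ascorbate too, since the lignin usually supplies enough electrons and excess peroxide kills LPMOs. Third, your AA9 may lack copper or fade at 50 °C. Test it on Avicel before and after a day at pH 5 and 50 °C, then reload copper or drop to 40 to 45 °C accordingly.

The quickest way to separate these is to run triplicates with and without AA9, sealed and aerated, measuring oxidized sugars at 6, 24 and 72 h. Plenty without AA9 implicates the cocktail, a jump with air means oxygen, and an early plateau despite air suggests inactivation. Count those sugars in your conversion, since glucose assays miss them.

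If aeration falls short, feed H2O2 at roughly 50 to 100 µM per hour. Even then, five extra points would be respectable.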